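Neutron scattering is used to measure how much interface lies inside a fine mixture of oil and water, and how rough it is. The standard model assumes one fuzzy boundary. With sugar surfactants it can return too much area and too little roughness, probably because their heads form a layer for which it has no term.

Brain imagers have a related difficulty when they ask how strongly a region responds to an option's value. People are more confident about valuable options, and the region tracks confidence too. A regression that omits confidence hands its share of the signal to value.

Neither calculation can revise its premises, so each bends the numbers it is allowed to change.

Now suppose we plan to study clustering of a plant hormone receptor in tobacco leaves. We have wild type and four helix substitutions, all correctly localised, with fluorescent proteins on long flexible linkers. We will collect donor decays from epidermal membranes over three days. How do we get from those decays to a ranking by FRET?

Ask which premise this calculation cannot revise, because a mistake there will come out looking like a finding. It is the lifetime we enter for the unquenched donor. That stands where the boundary shape and the absent confidence term stood, and efficiency is what bends. A mutant whose true baseline exceeds our entry will rank too low, and one whose baseline falls short will rank too high.

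Could baselines really differ? A point mutation far from a flexible tag can come with a lifetime shift as big as the FRET signal, even when trafficking and signalling are normal. The evidence is narrow and the cause unknown, so in leaves we have reason to check, without knowing what we will find.

As the brain imagers must collect confidence ratings, we must collect baselines. Each day, express all five proteins both as donor alone and with matching acceptor, and add a non-interacting membrane control. Keep compartment and settings constant. Then rank by E = 1 − τDA/τD, taking both amplitude-weighted lifetimes from the same variant.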